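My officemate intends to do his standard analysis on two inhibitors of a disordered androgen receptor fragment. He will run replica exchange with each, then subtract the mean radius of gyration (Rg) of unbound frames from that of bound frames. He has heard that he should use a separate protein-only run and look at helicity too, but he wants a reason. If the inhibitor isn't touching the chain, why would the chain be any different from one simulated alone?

At equilibrium it should be the same, and the cause of the difference is unsettled. Ligands may prefer compact conformations, with binding timescales leaving the unbound frames enriched in extended ones. Alternatively, slow sampling may offset the runs, which would make a single protein-only run unreliable too.

The difference itself does occur. In solute-tempering simulations of the receptor's Tau-5 R2_R3 fragment, unbound frames are about 1 Å more expanded than the protein alone, enough to account for all the apparent compaction. His subtraction would credit that to the inhibitor.

A protein-only run of matching protocol and length exposes the mismatch under either explanation. He should compare all three Rg means with blocking errors. If the baselines disagree, he should report both and try longer runs or independent repeats before claiming a size change.

Helicity matters because compact helical states can gain population while mean size holds steady, and the gain depends on the ligand. He should add the protein-only run, plot free energy against Rg and helicity, and judge each inhibitor by its bound compact helical population relative to that run.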